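Why would a small molecule fail to get into a wet fungus? I've been reading about dissolved radicals that amplify magnetic resonance signals from cell walls. Steeping the mycelium can achieve nothing, whereas grinding it in the solution works, probably by bringing the radical close to crowded polymers. More generally, a solid can sit in a reagent while most of it goes untouched.

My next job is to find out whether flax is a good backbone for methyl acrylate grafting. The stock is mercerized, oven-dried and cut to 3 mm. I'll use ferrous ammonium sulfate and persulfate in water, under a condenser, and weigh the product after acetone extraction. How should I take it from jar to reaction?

Flax is also packed wall material, and my initiator, like that radical, must get among the chains. If drying has closed the pores, I'll underrate it. I needn't copy the grinding, though, because dried citrus cellulose recovers in water alone: a day's soak takes it from almost no grafting to over 80%. For flax, that is only a lead.

I'll stir 0.5 g portions in 100 mL of water for 24 hours at room temperature, then graft them in that water alongside unsoaked portions, in replicate, with equimolar iron and persulfate. If swelling matters, the soaked ones should gain more, and I'll lengthen the soak until grafting plateaus. Nitrogen doesn't help the citrus reaction, so it can wait.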